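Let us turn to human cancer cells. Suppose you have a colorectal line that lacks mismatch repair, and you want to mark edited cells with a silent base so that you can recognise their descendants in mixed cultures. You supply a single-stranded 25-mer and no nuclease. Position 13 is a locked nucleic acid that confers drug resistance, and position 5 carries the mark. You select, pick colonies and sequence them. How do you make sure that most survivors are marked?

You might think of capping the 5′ end. But the oligo seems to be cut internally once it anneals, so cap and mark fall off together, and perhaps one survivor in ten is marked. Instead, start at the mark and walk three bonds towards the selected edit: 5–6, 6–7, 7–8. Make those phosphorothioates. Now you can hope for nine in ten. Start further in, leaving a cleavable gap, and expect nearer half. Those expectations come from one mouse locus, so sequence colonies made with and without protection in your human line.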